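A worm lies immobilized on an agarose pad, with an embryo stuck in the pouch where it was fertilized. Let worms with that same gene knockdown crawl freely, and their pouches can look normal. Possibly the bending body does some of the squeezing.

Now take non-replicating HIV particles, opened with a little membrane-piercing peptide. They can make DNA without the added stabiliser that they need at higher peptide doses, perhaps because remaining membrane supports the core. In both cases, unnoticed help may conceal a real requirement.

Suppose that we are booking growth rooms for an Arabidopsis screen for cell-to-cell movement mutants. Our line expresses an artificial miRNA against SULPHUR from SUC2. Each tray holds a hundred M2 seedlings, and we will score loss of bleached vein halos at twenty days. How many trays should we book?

Before counting, ask whether the thing we score can survive the failure we seek. If another process keeps it going, larger numbers just repeat the miss. Our halo is the emptied pouch, or the finished DNA. Our probable helper is the phloem, which takes up RNA mainly through primary plasmodesmata and delivers it to young leaves. Mutants short of secondary plasmodesmata could sit in those trays with clear halos.

So book time first to establish an ATML1-driven line, whose epidermal RNA must cross secondary channels to bleach the blade. The evidence is too thin to supply a hit rate, so sow in batches and let the early ones guide your booking. Score partial regreening, and favour plants whose epidermis stays silenced. Reserve space for candidates with less miRNA, too, until you have compared their mesophyll/epidermis ratio with the parent's. If it is lower, keep them.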